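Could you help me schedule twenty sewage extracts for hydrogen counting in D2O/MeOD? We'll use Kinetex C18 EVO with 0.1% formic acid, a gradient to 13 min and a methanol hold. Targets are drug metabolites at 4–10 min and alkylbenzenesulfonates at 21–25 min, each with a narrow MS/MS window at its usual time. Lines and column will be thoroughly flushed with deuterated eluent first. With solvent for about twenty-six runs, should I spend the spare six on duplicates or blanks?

Leftover ordinary water would be most people's concern, but your flush takes care of that.

Before allotting the spares, notice that one timetable is being trusted across a change of eluent in both the sloping and the flat parts of the programme. Times generally transfer well on a fast slope. On the flat they may not, probably because solvent differences are no longer masked, although the mechanism is unknown.

Your metabolites should therefore be caught, while the sulfonate windows are likely to open after their peaks have passed. Duplicates would repeat the miss faithfully, and you would use up the solvent without getting those spectra.

Under your conditions, surfactants with a polar head and a long apolar tail can leave the hold up to about 10 min early in D2O/MeOD, crowding into sharper peaks around the end of the gradient. Give the first spare run to standards, including late sulfonates, and run the same mixture in ordinary eluent. For all late targets, acquire from 11 min to past 25 min, since some late compounds stay put, and look first at 13–16 min. Start the metabolites at ±0.4 min. Plot deuterated against normal retention, and tighten the acquisition and matching windows separately for gradient and hold. Then divide the remaining five runs between blanks and duplicates.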